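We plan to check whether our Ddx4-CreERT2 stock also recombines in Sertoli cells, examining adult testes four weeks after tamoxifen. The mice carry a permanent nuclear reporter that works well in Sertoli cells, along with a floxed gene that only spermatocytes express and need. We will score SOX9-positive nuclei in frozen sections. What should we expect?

The usual fear would be a silent reporter, but yours works in these cells.

The long delay looks more troubling, because early effects can be erased. Transcripts held back by a protein synthesis inhibitor, for example, can later catch up and seem unaffected. After deletion of a gene that spermatocytes need, protein can go within days and the deficient cells die, so late samples favour those that escaped. Measuring germ cell deletion would call for early collection.

That loss may well happen in your mice, but it cannot change your answer. Adult Sertoli cells are long-lived and don't need this gene, and any that recombine will stay marked. Expect essentially no labelled Sertoli nuclei if the driver is as germ cell specific as intended. Collect at four weeks, and report the labelled fraction of SOX9-positive nuclei.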